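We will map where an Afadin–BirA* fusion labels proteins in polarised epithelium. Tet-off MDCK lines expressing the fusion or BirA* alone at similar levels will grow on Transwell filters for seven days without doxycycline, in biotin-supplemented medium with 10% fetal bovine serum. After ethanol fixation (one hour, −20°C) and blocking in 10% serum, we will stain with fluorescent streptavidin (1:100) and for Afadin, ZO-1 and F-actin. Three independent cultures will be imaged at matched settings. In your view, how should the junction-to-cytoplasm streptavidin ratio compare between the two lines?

I expect Afadin to concentrate the ligase at apical junctions, where it will biotinylate itself and its neighbours, while free BirA* labels throughout the cell. Seven days allows some labelled protein to wander, but junctional proteins are continually being labelled, and ethanol should retain that material well.

Could the streptavidin be showing something else? Naturally biotinylated carboxylases are mainly mitochondrial, so they add cytoplasmic puncta in both lines. Nonspecific binding should also be similar in both. To erase the contrast, these backgrounds would have to overwhelm days of labelling with supplemented biotin, which seems unlikely. They should only compress the difference. Any labelling that uses biotin already in the serum is still performed by the ligase at its own location, so it reports the same map.

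I therefore expect a clearly higher junction-to-cytoplasm ratio in the fusion line, with streptavidin tracing Afadin and lying close to ZO-1 and the apical actin belt. BirA* alone should give diffuse staining and a ratio near one. I would define the junctions from the ZO-1 channel and measure cytoplasm in the same optical plane, avoiding nuclei.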